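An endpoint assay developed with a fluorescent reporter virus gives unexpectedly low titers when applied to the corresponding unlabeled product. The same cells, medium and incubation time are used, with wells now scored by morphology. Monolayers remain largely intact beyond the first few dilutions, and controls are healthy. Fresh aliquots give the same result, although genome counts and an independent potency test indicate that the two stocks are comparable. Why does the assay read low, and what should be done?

Most likely, the assay is missing wells that are infected but show no visible damage. Fluorescence reveals a few infected cells, whereas morphology requires enough spread and killing to disrupt the monolayer. Cells and an incubation time chosen for fluorescence can therefore be inadequate for cytopathic effect (CPE), particularly near the endpoint, where wells start with only one or two infectious units. The comparable genome counts and potency, together with the repeat on fresh aliquots, argue against a weak stock.

I would proceed in this order:

1. Titrate both viruses side by side, and score the reporter plates by fluorescence and, blind, by morphology. If both viruses give similarly low CPE titers while fluorescence gives the expected value, the readout is responsible. Clear CPE from the reporter does not rule this out, because the product may cause subtler damage in the same cells.
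2. Fix a duplicate product plate on the usual day and immunostain for a viral protein, including uninfected controls. Stained cells in intact wells beyond the CPE endpoint confirm missed infection. Without an antibody, test those wells by qPCR for a rise in genomes over the input.
3. Keep further plates for another two to five days, or as long as the controls stay healthy, and read daily. If the titer climbs to a plateau near the expected value, adopt that later read day. Lighter seeding and maintenance medium with about 2% serum often help by limiting overgrowth.
4. If CPE never catches up, the virus is probably poorly cytopathic in these cells. Use immunostaining as the routine readout, either as an endpoint or a focus assay, since it is closest to the original method. A line or medium that shows clearer CPE is an alternative, but needs more redevelopment. Screen candidates with the product itself, since the best combination can vary by construct. For a LaSota Newcastle disease vector, for example, try adherent Vero cells in serum-free VP-SFM with 1 µg/mL TPCK-trypsin and score aggregates and monolayer disruption, as HEK293 may show only isolated rounding and DF-1 no visible change. A viability dye will not help while infected cells remain alive.

If staining also gives a low titer for the product alone, check whether the two viruses grow differently in this cell line.

Qualify the revised method with an unlabeled reference and its own acceptance range. Avoid applying a correction factor to the existing results, because the gap can vary with cell condition and timing.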